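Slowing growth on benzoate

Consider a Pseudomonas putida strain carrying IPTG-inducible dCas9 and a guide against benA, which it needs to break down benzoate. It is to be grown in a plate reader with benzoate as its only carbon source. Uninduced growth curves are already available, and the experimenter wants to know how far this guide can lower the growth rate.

Let growth begin before inducing. Add IPTG when ln(OD) first rises linearly, provided that log2(plateau OD / current OD), using blank-corrected readings, exceeds three. Those remaining doublings dilute the existing enzyme. The minimum growth rate can then be nearly twofold lower than with IPTG present from inoculation, possibly because repression during lag lets weakly repressed cells take over. Find that minimum from slopes of ln(OD) in short sliding windows. Support for this timing is narrow, so confirm it by including wells induced at inoculation.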